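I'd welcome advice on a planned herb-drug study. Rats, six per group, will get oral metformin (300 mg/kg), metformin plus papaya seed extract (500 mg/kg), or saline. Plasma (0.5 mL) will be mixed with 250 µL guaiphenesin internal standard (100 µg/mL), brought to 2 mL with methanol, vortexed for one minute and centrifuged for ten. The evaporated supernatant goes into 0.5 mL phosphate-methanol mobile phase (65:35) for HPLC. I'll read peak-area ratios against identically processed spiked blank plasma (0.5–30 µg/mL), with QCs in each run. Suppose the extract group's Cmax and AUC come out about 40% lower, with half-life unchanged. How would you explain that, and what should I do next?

We are measuring a ratio of two peaks, presumably by UV absorbance, so let's ask what could lower it by 40% if there were no interaction. Could the protein pellet carry metformin away? Metformin binds plasma protein negligibly, and both it and guaiphenesin dissolve well in aqueous methanol. Any modest trapping also affects the identically processed standards. We would need recovery to fall by 40% only in extract-treated rats, which is implausible.

Could something else absorb under either peak? An extract component under metformin would raise the apparent concentration. One under guaiphenesin would lower it, but would have to enlarge that peak by two thirds. Our internal standard is equivalent to 50 µg/mL of plasma, so we would need interference worth roughly 33 µg/mL. That is unlikely and would be obvious in the raw areas. Without an interaction, we should see essentially overlapping curves.

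We would therefore read the result as reduced oral bioavailability. Cmax and AUC falling together with an unchanged half-life fits less drug being absorbed, perhaps through binding in the gut, altered transit or inhibition of intestinal uptake. Next, we would confirm similar internal standard areas between groups, dilute and rerun any samples above 30 µg/mL, and give intravenous metformin with and without oral extract, since oral data alone cannot separate absorption from clearance. Unchanged intravenous exposure, together with lower urinary recovery after oral dosing, would confirm reduced absorption. Staggering the doses would then show whether the interaction can be avoided.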